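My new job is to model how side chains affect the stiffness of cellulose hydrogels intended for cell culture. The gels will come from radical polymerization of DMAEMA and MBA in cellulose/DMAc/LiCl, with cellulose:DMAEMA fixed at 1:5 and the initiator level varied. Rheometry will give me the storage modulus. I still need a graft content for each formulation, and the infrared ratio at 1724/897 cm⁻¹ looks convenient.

Most people would dry an offcut of washed gel and scan it. If I did that, my side-chain variable would mostly measure free PDMAEMA microgel. Those particles form at this feed, remain after washing and lift the ratio by a factor of about ten to twenty. I could end up attributing any effect of the particles to grafts.

That means I must get samples before the mixtures are gelled in water. I'll dilute each fivefold in DMAc/LiCl, centrifuge for 10 minutes at 1,448 × g, and put the supernatant through a 10–16 µm sinter. The filtrate then gets precipitated in water, washed, dried and scanned.

I can't assume that what stays behind consists of side chains, so I'll also process cellulose solution blended with separately polymerized DMAEMA/MBA to estimate carry-over.

The rheometer will see whole gels, particles included, so the offcut still tells me something about total polymer. I'll give the model two inputs, the unseparated ratio for total PDMAEMA and the separated ratio for possibly grafted PDMAEMA, and request the liquid samples today.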